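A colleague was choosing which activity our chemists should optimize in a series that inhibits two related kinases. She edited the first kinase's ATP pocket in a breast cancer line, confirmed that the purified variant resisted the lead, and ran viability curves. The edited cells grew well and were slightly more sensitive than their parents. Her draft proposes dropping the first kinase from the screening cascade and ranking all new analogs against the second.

The cascade should stay as it is for now, because the edit may have created the dependence she proposes to pursue. Cells with a half-active gatekeeper mutant can look healthy, apparently by shifting work to a relative. A dual inhibitor then strikes the kinase they newly need, which can outweigh their resistance.

She should compare both versions of the first kinase on a separate substrate, without drug and at equal enzyme amounts. If the variant is weak, she should seek a more active resistant substitution.

Next she should plate independent clones and parents with the lead, a selective inhibitor of the second kinase, an unrelated drug, and a first-kinase inhibitor that the variant resists and that spares the second. Replicate log ratios will give intervals for EC50(edited)/EC50(parental). Ratios below one for only the first two compounds would support compensation.

That explanation has little direct evidence behind it, so she should test whether restoring full activity removes the hypersensitivity. Even then, which kinase drives the parental response would remain open.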